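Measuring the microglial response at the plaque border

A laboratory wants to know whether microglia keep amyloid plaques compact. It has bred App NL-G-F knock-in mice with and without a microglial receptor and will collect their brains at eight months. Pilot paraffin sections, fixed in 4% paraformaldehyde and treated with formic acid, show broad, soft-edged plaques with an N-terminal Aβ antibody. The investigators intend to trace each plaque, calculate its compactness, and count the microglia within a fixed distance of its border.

Both measurements depend on the plaque border, and the border depends on the fixative. In these mice, paraformaldehyde (PFA) followed by formic acid can make plaques look diffuse, whereas Bouin's or Davidson's fluid gives solid plaques. Rapidly formed deposits may be too weakly fixed by PFA to withstand retrieval. Treating both genotypes alike does not ensure that the traced outline is real, so change the fixative before collecting the cohort.

1. Prepare Bouin's fluid from saturated aqueous picric acid, 37% formaldehyde and glacial acetic acid at 15:5:1. Picric acid is explosive when dry. Alternatively, prepare Davidson's from 37% formaldehyde, 95% ethanol, glacial acetic acid and water at 2:3:1:3.
2. Perfuse with PBS and immediately immerse the brain for one day, starting with twenty volumes at room temperature. In a few mice of each genotype, fix one hemisphere in PFA.
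3. Process through 70%, 80% and 90% ethanol, three changes of absolute ethanol and three of xylene, for one hour each. Embed and cut at about 6 µm.
4. Dewax and apply 98% formic acid for four minutes. Citrate autoclaving reveals Aβ42 poorly and does not remove the haze.
5. Stain for N-terminal Aβ, and double-label Aβ38 and Aβ42. Aβ42 changes little with fixative, so alone it can conceal the problem.
6. Compare edges and Aβ38 signal between paired hemispheres at identical imaging settings. Check cores with thioflavin S on adjacent sections without formic acid.

Then trace borders in the Bouin's or Davidson's tissue. Do not credit the receptor with any feature that changes with fixative, and label diffuseness in the PFA pilot as possibly artefactual.

The evidence is qualitative and the mechanism unproven, so the paired hemispheres must show how far your borders shift. Pilot the microglial antibody too, and reserve separate tissue for nucleic acid work, which acidic fixatives compromise.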